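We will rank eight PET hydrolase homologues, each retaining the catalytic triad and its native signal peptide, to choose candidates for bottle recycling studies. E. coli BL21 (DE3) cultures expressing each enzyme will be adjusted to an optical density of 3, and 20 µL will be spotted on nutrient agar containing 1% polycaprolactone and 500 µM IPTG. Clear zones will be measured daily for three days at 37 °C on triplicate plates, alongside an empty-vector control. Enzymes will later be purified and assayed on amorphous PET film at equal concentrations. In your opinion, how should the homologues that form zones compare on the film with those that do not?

A zone requires an enzyme to fold, escape the cell and hydrolyse polycaprolactone (PCL). The first concern is that a true PET hydrolase might ignore this substitute. However, PCL is a flexible aliphatic polyester, well above its glass transition at 37 °C, and cutinase-like enzymes generally attack it much more readily than PET. Substrate-related false negatives should therefore be rare. The reverse, clearing PCL while barely touching PET, is more likely.

The second concern is delivery. Native signal peptides work unevenly in E. coli and generally reach only the periplasm, while 500 µM IPTG can promote aggregation and leakage as well as expression. A false negative would require almost no active enzyme to escape from a dense spot over three days. That could affect an individual homologue, but leakage and lysis should reveal most, so delivery will distort zone size more than zone presence.

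The remaining conditions matter less. Incubation at 37 °C may shrink the zones of heat-labile enzymes, agar slows these similarly sized proteins about equally, and the empty vector covers clearing by the host or medium.

The zone formers should therefore outperform the others on film as a group, with most non-formers showing little or no activity. Some zone formers will probably be weak on PET, and diameter will not reliably rank them. All eight should be purified as planned and ranked by release of terephthalate and its hydroxyethyl esters. Any non-former that proves active most likely had an expression or export problem on the plate.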